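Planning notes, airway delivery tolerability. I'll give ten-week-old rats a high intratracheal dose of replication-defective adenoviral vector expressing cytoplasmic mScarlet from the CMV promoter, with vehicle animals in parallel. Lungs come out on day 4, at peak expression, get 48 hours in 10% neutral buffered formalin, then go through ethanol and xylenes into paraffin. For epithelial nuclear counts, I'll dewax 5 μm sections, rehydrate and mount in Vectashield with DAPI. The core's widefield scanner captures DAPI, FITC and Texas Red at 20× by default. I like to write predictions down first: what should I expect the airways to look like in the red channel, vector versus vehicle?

My first instinct is that paraffin processing kills fluorescent proteins, leaving both groups alike, but I should follow the molecule through the steps. By day 4, a high dose and the CMV promoter should have filled transduced cells with mature mScarlet. Neutral formalin will cost some brightness, but it also crosslinks the soluble protein in place and braces its barrel. Ethanol, xylenes and warm wax will cost more. Still, the chromophore is covalently built in, and barrels that stay folded can fluoresce once rehydrated. I have no boiling retrieval or acid step, and the mountant is glycerol based. With so much starting protein, a small surviving fraction should be visible. Results with other reporters and tissues differ between labs, though, so strong expression is no guarantee.

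Could the scanner miss it anyway? mScarlet absorbs near 570 nm and emits near 595 nm, so a Texas Red set is imperfect but adequate. Delivery is a bigger limit, because adenovirus enters intact airway epithelium inefficiently from the apical side and instilled liquid spreads unevenly. That argues for patches with dark stretches between them. It also means a dark airway won't distinguish poor transduction from processing loss.

Red signal needn't be reporter, either. Fixed lung has autofluorescent red cells, elastic fibres and macrophages, and a high vector dose could add inflammatory cells and debris, making treated lungs brighter by itself. Those sources should generally glow in FITC too, and their shapes and positions are recognizable. mScarlet should fill individual epithelial cells, probably including their nuclei since it is small enough to diffuse in, with no matching rise in green.

So I predict scattered cells and runs of distinctly red epithelium in vector animals, especially in bronchioles, with some positive alveolar cells nearby, all dimmer than frozen sections would be. Vehicle airways should show only autofluorescence. I'd call that likely rather than certain, with processing loss the main risk. Before calling any patch mScarlet, I'll compare it with the FITC image and with vehicle sections at the same exposure.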